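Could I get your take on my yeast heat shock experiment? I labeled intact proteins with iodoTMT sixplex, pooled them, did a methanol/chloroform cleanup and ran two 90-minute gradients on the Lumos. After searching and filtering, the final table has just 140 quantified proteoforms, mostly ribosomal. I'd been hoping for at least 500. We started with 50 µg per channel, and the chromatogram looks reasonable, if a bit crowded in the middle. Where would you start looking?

I'd start by comparing the number identified with the number quantified. IodoTMT labels only cysteines, which many small yeast proteins lack, and unfractionated lysate mostly gives you abundant ribosomal proteins. Together, those could easily explain 140.

If identifications are much higher, sort the unquantified ones by cysteine count. Those with none need label-free quantification. If they contain cysteine but have weak or missing reporters, check your collision energy. Intact proteins release reporters poorly at sequencing energies, so even stepped HCD at 30/40/50% can leave most without all six channels. Try two scans per precursor, starting with CID at 25% for identification and HCD at 80% for reporters. This costs some identifications and still leaves gaps, but may roughly double the number quantified, so test it on leftover pool.

If identifications are also low, I'd suspect crowding first. Enrich proteins below 30 kDa by PEPPI or GELFrEE, run four to six fractions, and flatten the middle of the gradient. Your 300 µg pool is a workable scale. Select one charge state per precursor so you don't keep sequencing the same proteins.

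Before making more sample, repeat the search with iodoTMT (+329.227 Da) as a variable cysteine modification. Many partially labeled forms would call for better denaturation, fresh TCEP and more reagent. Also compare material from before and after cleanup on a gel. If recovery is poor, redissolve the barely dry pellet in ice-cold 80% formic acid and dilute promptly.

If the reporter scan and fractionation still leave you short, label-free is the likelier route to 500.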